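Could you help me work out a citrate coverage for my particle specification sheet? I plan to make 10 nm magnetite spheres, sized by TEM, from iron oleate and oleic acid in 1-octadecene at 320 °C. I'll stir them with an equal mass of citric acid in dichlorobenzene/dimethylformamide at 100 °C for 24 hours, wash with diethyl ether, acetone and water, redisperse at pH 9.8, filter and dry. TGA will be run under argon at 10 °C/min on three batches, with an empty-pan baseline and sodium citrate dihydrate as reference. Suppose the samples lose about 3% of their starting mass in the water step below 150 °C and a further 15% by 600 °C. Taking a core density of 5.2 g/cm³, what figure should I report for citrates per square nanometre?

Don't report a citrate coverage from these data alone. The arithmetic gives about 5 per nm², but that probably overstates it considerably. List the result as 15% mass loss between 150 and 600 °C, or about 0.18 g per gram of residue.

A 10 nm sphere has a surface area of 314 nm² and a mass of 2.7 × 10⁻¹⁸ g. Taking the 82% residue as magnetite and assigning the loss to citrate at 189 g/mol gives roughly 1,600 molecules per particle, or 5 per nm². A bound citrate needs roughly 0.3 to 0.6 nm², so a monolayer holds only about 2 to 3 per nm².

What else could be coming off? These particles began with an oleate coat, and exchange can be incomplete even when they disperse in water. Just one remaining oleate per nm² would account for about 30% of your loss. Retained dimethylformamide, citric acid by-products from the long heating and unbound citrate could add more. Their losses overlap with that of bound citrate, so the sodium citrate reference cannot separate them, and three batches would share the same bias.

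To get a figure for the sheet, dissolve a weighed, thoroughly dialysed sample in acid and measure citrate specifically, by HPLC or by quantitative NMR after removing the iron. Calculate the core area from the iron content and TEM diameter, and divide the number of citrates by that.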